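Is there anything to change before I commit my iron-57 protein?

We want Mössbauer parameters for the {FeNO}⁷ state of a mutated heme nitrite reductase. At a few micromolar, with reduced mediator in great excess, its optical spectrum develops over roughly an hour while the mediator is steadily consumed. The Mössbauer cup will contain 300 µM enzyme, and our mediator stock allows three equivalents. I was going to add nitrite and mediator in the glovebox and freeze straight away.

You could end up fitting mostly iron without NO and attributing its parameters to the nitrosyl. Steady mediator consumption suggests that your enzyme releases NO and is then reduced again. Three equivalents cannot sustain that cycle, so waiting alone may still leave half the sites or more unfilled.

Use free NO to hold the ligand on by mass action. After half an hour with nitrite and mediator at pH 7, add DEANO, an NO-releasing compound, dissolved in oxygen-free dilute NaOH at pH 11 or above. Keep the mixture capped with little headspace for a further hour, then freeze anaerobically. Extra reductant is unlikely to shorten the wait, which probably reflects slow release of the proximal ligand.

About 30 equivalents is a working dose for 60 µM enzyme and is not established at your concentration. For you it would be 9 mM, which can generate more NO than water dissolves. Start near 2 mM with unlabeled protein, check the pH, and adjust dose and time until EPR spin counts level off. Compare line shapes with and without donor too, because it may alter the balance of five- and six-coordinate forms.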